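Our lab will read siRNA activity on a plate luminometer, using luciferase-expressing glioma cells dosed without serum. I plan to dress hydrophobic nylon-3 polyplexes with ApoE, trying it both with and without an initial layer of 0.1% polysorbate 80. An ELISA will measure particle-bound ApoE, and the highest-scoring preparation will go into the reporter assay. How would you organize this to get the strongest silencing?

Move the cell measurements ahead of the selection. The polysorbate layer increases bound ApoE yet stops these polyplexes from entering serum-free glioma cells, so your ELISA is liable to promote an inactive preparation.

Build the candidate by adding ApoE straight to the polyplexes. Test it beside uncoated ones, normalizing each luciferase signal to its own scrambled-siRNA control, and check internalized label against free siRNA. Direct coating improves entry, although its benefit for silencing is less certain. Use ApoE if it deepens reporter knockdown, and otherwise stay with uncoated particles.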